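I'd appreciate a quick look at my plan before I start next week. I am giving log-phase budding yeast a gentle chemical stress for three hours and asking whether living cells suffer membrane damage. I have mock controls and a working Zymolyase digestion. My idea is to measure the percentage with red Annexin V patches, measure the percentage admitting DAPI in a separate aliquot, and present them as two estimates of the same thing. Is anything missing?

Expect those estimates to disagree. The patch count runs high because ordinary bud scars bind Annexin V, while dye entry runs low because wounds seem to seal rapidly.

Most importantly, add Calcofluor white after Annexin V and photograph both throughout each cell. Leave out patches overlying ring-shaped chitin, the signature of a scar. Include patches overlying compact chitin spots, as these mark damage. Then express cells bearing any non-scar patch as a percentage of all those scored, noting lysed and uniformly labelled cells separately. Your mock cannot replace this step, since subtraction overlooks new wounds in already positive mothers. Do use it to confirm that background patches sit on scars, for which the evidence is still modest.

For DAPI, hold the wounds open by chelating the calcium needed for repair. Compare stress plus 20 mM EGTA against stress only, EGTA only and plain medium, staining undigested cells for 15 minutes. A large increase unique to the combination argues for transient holes. Avoid quoting it as the true wounding rate, because chelation may make cells more fragile.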